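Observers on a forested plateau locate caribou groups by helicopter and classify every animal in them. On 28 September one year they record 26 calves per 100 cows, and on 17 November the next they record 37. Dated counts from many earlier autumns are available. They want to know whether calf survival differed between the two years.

The usual reading treats each count as the herd's true ratio, which deaths should lower with time, but this ignores who gets seen.

Suppose there are M cows with one calf each and N without, detected with probabilities p and q. The expected count per 100 cows is approximately

R = 100pM / (pM + qN) = 100M / (M + Nq/p).

Calf deaths move cows from M to N, lowering R. If mothers join conspicuous groups late, q/p falls through autumn, raising R. That mechanism is untested, but it shows why the net direction must come from data.

Approximate the net change as linear within autumn: R = a + b × day + c × year. Fit this to earlier counts, separating growth from decline and checking that day and year are distinguishable. The surveys fall 50 calendar days apart, so their difference at a common date is 11 − 50b, which vanishes at b = 0.22.

Evaluate it at both confidence limits of b and include sampling error. If the range spans zero, a survival difference is not established.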